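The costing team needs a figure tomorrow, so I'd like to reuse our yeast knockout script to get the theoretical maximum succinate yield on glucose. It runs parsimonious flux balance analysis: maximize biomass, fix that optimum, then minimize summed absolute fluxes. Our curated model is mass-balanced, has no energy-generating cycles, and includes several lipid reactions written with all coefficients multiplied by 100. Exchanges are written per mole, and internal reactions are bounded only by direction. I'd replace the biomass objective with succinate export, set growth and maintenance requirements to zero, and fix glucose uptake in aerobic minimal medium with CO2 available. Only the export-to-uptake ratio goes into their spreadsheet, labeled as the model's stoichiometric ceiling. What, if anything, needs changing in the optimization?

Your script was built to predict flux distributions in growing cells, so the question is whether any part of it distorts a maximum yield. The lipid reactions are the first candidate. Multiplying a reaction's coefficients by 100 divides its flux by 100 for the same conversion, making it artificially cheap in the sum of absolute fluxes. That can change which internal routes the second step prefers. However, succinate export has already been maximized and fixed by then. Scaling could affect the first step through a finite flux bound, but your internal reactions are bounded only by direction, so the feasible conversions are unchanged. With exchanges written per mole, the ratio is unaffected too.

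Setting growth and maintenance to zero would be optimistic for a real fermentation, but it is appropriate for a stoichiometric ceiling. The model must still balance redox and pay any ATP costs it assigns to synthesis and transport. Because it is mass-balanced and has no energy-generating cycles, it cannot get carbon or energy for free.

Available CO2 lets carboxylation contribute carbon, so succinate can legitimately contain more carbon than the glucose supplied. Electrons still limit the yield. Glucose provides 24 available electrons and succinic acid requires 14, so with glucose as the only electron donor, the ratio cannot exceed about 1.71 mol/mol, or 1.12 g of acid per gram of glucose. Your network may give less. Making oxygen available does not force wasteful respiration, since the optimizer will use it only as far as it is compatible with maximum export.

Nothing needs changing beyond the substitutions you've described. The flux minimization is unnecessary for this number but harmless, so run the script as planned and send the costing team the ratio, in moles of succinate per mole of glucose, under your proposed label.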